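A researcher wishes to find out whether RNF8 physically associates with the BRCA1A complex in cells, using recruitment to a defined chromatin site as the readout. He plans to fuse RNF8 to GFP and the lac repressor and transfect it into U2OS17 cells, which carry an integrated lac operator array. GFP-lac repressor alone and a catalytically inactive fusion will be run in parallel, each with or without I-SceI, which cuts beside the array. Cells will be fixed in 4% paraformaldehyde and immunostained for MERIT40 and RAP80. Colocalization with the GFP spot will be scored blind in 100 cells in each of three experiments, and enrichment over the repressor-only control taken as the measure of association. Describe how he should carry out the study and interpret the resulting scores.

The difficulty is what RNF8 does once it is concentrated on chromatin. It is a ubiquitin ligase, and tethering it can start the damage-signalling cascade without a break. It recruits RNF168 through ubiquitination, and K63-linked chains build up around the array. RAP80 binds those chains through its ubiquitin-interacting motifs and brings MERIT40 and the rest of BRCA1A with it. Both proteins can therefore accumulate without touching RNF8. This is their normal recruitment route, so it is likely to dominate the signal, and the repressor-only control cannot account for it because it deposits no ubiquitin.

I-SceI adds a second route. A break recruits endogenous RNF8 and then BRCA1A beside the array, whichever fusion is present. Scores should rise even with repressor alone, so the cut samples show that the staining and pathway work, but say little about binding.

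He should make the uncut comparison of active RNF8, inactive RNF8 and repressor alone the main experiment, using cells with similar GFP spot intensities. Staining for conjugated ubiquitin or K63 chains will show whether the inactive fusion is really silent, since it might dimerize with endogenous RNF8. Staining for γH2AX will check that uncut arrays are undamaged. He can also deplete RNF168, or test a RAP80 mutant unable to bind ubiquitin, to see whether recruitment survives without that route.

I expect strong RAP80 and MERIT40 colocalization with active RNF8 without cutting, near-background scores with the inactive fusion, and recruitment in all groups after cutting. He should report that as ligase-dependent recruitment, because enrichment over repressor alone does not measure physical association here. Recruitment by the inactive fusion at an uncut array lacking ubiquitin enrichment would support association, while its absence would not exclude a weak or modification-dependent contact. To claim physical association, he needs independent evidence, such as co-immunoprecipitation from nuclease- and deubiquitinase-treated extracts, with purified proteins to establish direct binding.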